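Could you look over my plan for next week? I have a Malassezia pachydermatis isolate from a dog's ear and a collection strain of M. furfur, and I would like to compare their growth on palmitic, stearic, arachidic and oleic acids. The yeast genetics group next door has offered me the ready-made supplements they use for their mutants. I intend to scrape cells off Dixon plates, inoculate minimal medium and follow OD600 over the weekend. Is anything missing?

Ask your neighbours which detergent they use. If it is Brij-58, decline the offer. It suits their synthase mutants, but neither of your species grows in it after lipid starvation, even given 1 mM palmitic or oleic acid. Freshly scraped cells might grow slightly on Dixon lipids, which could also explain older claims of success.

Make your own stocks with 10 mM acid in 10% Tergitol NP-40, taking care not to order Nonidet. Warm and filter them, and rewarm the saturated ones before pipetting.

On Tuesday, suspend colonies in water and start shaking 5 million cells per ml at 33°C in minimal medium with no lipid or detergent. On Friday, add 15 µl each of cells and stock to 120 µl medium. Keep shaking at 33°C and read hourly for 72 hours. Subtract each supplement's cell-free blank and look for aggregates under the microscope.

Expect good growth on palmitic and oleic acids and none on 1% Tergitol alone. This advice rests on single strains, with less Brij evidence for M. pachydermatis, so first run both detergents with and without palmitic acid.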